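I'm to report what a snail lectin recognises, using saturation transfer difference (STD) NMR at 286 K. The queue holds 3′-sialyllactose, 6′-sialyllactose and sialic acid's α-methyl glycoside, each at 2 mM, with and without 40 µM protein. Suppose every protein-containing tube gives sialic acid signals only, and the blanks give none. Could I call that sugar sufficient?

I would seem to be dismissing residues for their silence. That goes wrong when a signal demands something beyond the activity of interest. An injured rat that could balance on a rotating rod still scores zero if it won't try. Likewise, galactose can be essential yet invisible, because STD needs a resolved, nonexchangeable proton near the protein.

But a hidden galactose contact can only sustain binding where there is galactose, and the methyl glycoside has none. Its signals would be positive evidence, and the two trisaccharides would show that either linkage is tolerated.

So yes. I'd report that sialic acid suffices for detectable binding at 2 mM, without claiming equal affinities, and book no further runs.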